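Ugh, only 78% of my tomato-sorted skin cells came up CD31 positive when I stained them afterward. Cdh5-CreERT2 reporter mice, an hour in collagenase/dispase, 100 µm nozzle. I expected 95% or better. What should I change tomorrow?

Your sort may be fine, because this driver labels more than endothelium in skin. Perineurial cells, which ensheath nerve bundles, lack CD31 but express enough Cdh5 to turn on tomato. They could explain much of your gap, though their share may vary with age, site and tamoxifen dose. Tomorrow, stain for CD45 and CD31 before sorting, for 20 to 30 minutes on ice, and collect live, single, CD45-negative cells positive for both tomato and CD31. Put CD31 on APC and avoid PE, which overlaps with tomato. Rerun a few hundred sorted cells immediately to measure purity directly.

Before that, look at today's plots. Bright tomato cells with CD31 smearing down into the negative gate suggest epitope loss. A separate negative population suggests other cells, and events that are no longer in the tomato gate suggest sorting errors or dying cells.

If you see a smear, the dispase may have clipped CD31. Drop it and digest finely minced skin in about 2 mg/mL collagenase I or IV with 0.1 mg/mL DNase I for 45 minutes at 37°C. Wash promptly in cold buffer with 2% serum and 2 mM EDTA. Yield may fall, so digest a piece from the same mouse the old way for comparison.

Another common cause is a generous gate, since skin is very autofluorescent and real tomato signal is usually extremely bright. Set the gate using Cre-negative skin, plot tomato against an empty neighboring channel, and exclude the diagonal. Add DAPI, gate singlets tightly, filter just before sorting and use purity mode, because pericytes can ride along on endothelial cells. Your nozzle is fine.

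You may also have tomato-positive leukocytes, either macrophages that picked up endothelial material or blood cells labeled by the driver, especially if you induced embryonically. The CD45 gate removes those.

If a distinct tomato-bright population still lacks both markers, sort it separately and run qPCR for Pecam1, Cldn5, Prox1 and Pdgfra. That will help separate stripped endothelium and lymphatics, which are naturally dimmer for CD31, from labeled stromal cells. Add Krt19, Slc2a1 and Itgb4, which together indicate perineurium when Pecam1 is absent. The double-positive gate should give you usable cells in the meantime.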